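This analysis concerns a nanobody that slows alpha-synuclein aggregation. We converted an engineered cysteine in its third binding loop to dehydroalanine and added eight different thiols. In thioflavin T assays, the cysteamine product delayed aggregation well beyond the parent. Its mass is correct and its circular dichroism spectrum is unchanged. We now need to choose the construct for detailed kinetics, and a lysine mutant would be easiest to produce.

We will keep the adduct as the lead and assume that lysine loses the improvement. Although their side chains are similar, addition to dehydroalanine yields both D and L residues and may rearrange the loop, whereas translation yields only L. One dilution series will compare parent, adduct, lysine mutant and lysine mutant given the full chemical treatment, the last testing whether processing alone helps. We will adopt lysine only if it matches the adduct's dose response and kinetic mechanism. Evidence for such failures is narrow and their cause unproven, so this comparison will decide.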